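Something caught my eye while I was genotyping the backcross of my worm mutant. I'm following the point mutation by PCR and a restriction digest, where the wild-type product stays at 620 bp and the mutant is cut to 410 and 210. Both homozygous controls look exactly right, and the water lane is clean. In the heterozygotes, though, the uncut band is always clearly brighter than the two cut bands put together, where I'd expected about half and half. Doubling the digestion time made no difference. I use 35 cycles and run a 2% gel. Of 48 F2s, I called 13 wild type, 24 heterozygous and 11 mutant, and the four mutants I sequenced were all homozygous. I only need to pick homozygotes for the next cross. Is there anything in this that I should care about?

No, nothing here affects your cross, so go ahead and pick your homozygotes. The bright uncut band is almost certainly due to heteroduplexes, which are normal in this kind of assay.

In the late cycles of PCR, product is so abundant that strands increasingly reanneal with each other instead of being copied. In a heterozygote, they pair at random, giving about a quarter wild-type duplexes, a quarter mutant duplexes and half with one strand of each. Those hybrids have a mismatch in the restriction site and resist cutting, so up to three quarters of the DNA stays at 620 bp. The uncut band can therefore be about three times as bright as the cut bands combined, and longer digestion won't change that.

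Homozygotes make only one kind of duplex, so they are unaffected. Your mutant control cuts properly, your sequencing agrees with your calls, and 13:24:11 is an excellent fit to 1:2:1. The bias could only make a heterozygote look like a wild type, which wouldn't put the wrong animal into your cross.

For the next round, I'd keep the protocol as it is:

1. Choose animals with both the 410 and 210 bp bands and no 620 bp band, ideally from the four lines you sequenced. The 210 bp band will be fainter because shorter fragments bind less dye.
2. Keep a mutant control in each digest, since incomplete cutting could make you discard a true homozygote as a heterozygote.
3. Let each worm lay eggs before you lyse it, and freeze a confirmed line once the backcrossing is finished.

If you ever want more even bands for a figure, drop to about 28 cycles, or dilute the product tenfold into fresh PCR mix and run three more cycles before digesting. Either reduces heteroduplexes, but you don't need it for genotyping.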